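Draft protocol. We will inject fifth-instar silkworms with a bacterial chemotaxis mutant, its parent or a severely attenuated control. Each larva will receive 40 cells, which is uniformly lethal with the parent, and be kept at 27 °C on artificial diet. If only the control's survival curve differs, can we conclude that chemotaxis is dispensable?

Comments. This relies on one maximally effective challenge, and a strong push can make a helpful component seem idle. In drug-treated prostate cancer cells, intense stress masks a receptor's contribution to assembling RNA granules, probably by overriding it. Your inoculum might likewise carry a weakened mutant through, giving a false negative.

In flies, a few dozen cells can hide mild attenuation even while severe attenuation shows. Check whether silkworms behave similarly by going just below full lethality before dismissing the gene:

1. Dilute the parent in threefold steps to 90–95% mortality, remembering that a three-cell average leaves 5% uninfected.
2. Compare strains there and threefold higher, with over 50 larvae each.
3. Plate the inocula, extend observation, and apply a log-rank test at each dose.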